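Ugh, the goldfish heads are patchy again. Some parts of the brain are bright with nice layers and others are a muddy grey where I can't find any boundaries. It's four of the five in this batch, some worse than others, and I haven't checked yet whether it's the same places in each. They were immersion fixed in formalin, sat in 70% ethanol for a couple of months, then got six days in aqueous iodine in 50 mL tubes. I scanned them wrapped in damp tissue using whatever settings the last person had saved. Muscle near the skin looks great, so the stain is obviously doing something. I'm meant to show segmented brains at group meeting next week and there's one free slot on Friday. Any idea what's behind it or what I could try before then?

If the solution wasn't changed, most likely the iodine hasn't fully penetrated. Six days is usually enough for a small goldfish with daily changes, but a head can exhaust a single tubeful. Compare the five scans today, because the location of the muddy areas helps separate the causes:

- Dim, deep regions with bright edges mean understaining, which more time and fresh iodine should fix.
- Dark bands between the eyes or rays fanning from them suggest the lenses, which absorb enough iodine to harden the beam.
- Bright but featureless regions could reflect lipid loss during ethanol storage. Restaining may help only a little, so store future heads in formalin or buffer.
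- Mushy or cracked centres suggest slow fixation. That is permanent, so open the skull before fixing next time.
- Other streaks or shading that continue outside the brain point to the scan settings.

I'd remove the lenses from the four patchy heads through small cuts at the corneal margin, leaving the eye cups in place. Put any understained heads into fresh 1% iodine with 2% potassium iodide now, buffered if possible to limit shrinkage. Trim off spare tissue and rock them in the dark with daily changes. Small skulls can stay closed for staining.

Ask for a five-minute preview on Thursday, or use the start of your slot, and scan the best heads first. Try 70 to 80 kV with 0.5 mm aluminium and fresh flat fields, sealing each head in a tube.

Meanwhile, start segmenting the good one, so you have a brain to show even if the others only yield outlines.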